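A hasty reader, seeing a low error-correction rate fitted to a whole session of reaching movements, would call the person a sluggish corrector. But early trials mostly reflect learning the task, and their large errors drag the estimate down. Later trials alone give a higher rate. One number covering two processes may describe neither.

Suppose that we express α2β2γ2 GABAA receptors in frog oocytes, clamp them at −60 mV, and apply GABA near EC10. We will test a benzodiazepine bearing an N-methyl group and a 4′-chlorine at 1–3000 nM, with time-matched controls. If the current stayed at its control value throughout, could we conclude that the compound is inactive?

This current is also a single number with more than one possible contributor.

| Reaching | Receptor |
|---|---|
| Whole-session rate | Net current |
| Steady correction | Potentiation at the classical benzodiazepine site |
| Early learning lowers the estimate | Inhibition elsewhere lowers the current |
| "Sluggish corrector" | "Inactive compound" |

We could conclude only that there is no net modulation. At α1β2γ2 receptors, some 4′-chloro compounds look flat, probably because two actions offset each other. That evidence is thin, and at α2β2γ2 it is only grounds for a check.

Trials can be split by time, but simultaneous drug actions need a blocker. Repeat the full curve with 3 µM flumazenil, which blocks the classical site, in at least four independent experiments. Divide each current by that for GABA plus flumazenil, correcting for rundown. If this ratio falls with concentration, to a plateau whose confidence interval excludes 1, report unmasked inhibition, consistent with opposing actions.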